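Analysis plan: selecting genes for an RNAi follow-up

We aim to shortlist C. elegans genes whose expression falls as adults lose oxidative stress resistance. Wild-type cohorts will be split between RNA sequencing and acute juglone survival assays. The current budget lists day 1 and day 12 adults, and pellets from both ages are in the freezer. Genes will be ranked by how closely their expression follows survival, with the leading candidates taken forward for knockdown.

A shortlist built from those two ages could point backward. Juglone resistance can peak around day 3, with day 1 below day 12, so transcripts that increase with age could falsely appear protective.

Before sequencing, we will therefore measure survival on days 1, 3, 5, 8 and 12, then compare expression between the observed peak and later ages. This pilot is essential because laboratories disagree about the early rise. Candidates gain priority if they also track paraquat and heat survival, since juglone rankings could reflect defenses or untested differences in uptake.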